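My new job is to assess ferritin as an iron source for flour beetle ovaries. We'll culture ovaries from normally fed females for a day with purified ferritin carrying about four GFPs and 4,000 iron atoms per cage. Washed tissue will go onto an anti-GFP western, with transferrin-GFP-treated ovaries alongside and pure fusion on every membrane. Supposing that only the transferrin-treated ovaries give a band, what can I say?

A bad antibody would be most people's first thought, but the pure fusion lane will expose that. My difficulty is that I'd be detecting packaging to learn about the goods. Bulk shipments use very little packaging per unit delivered, so a control shipped in single units gives false confidence about sensitivity.

For equal iron, my ferritin band would be roughly a thousand times weaker than the transferrin band. I could easily write off ferritin even if it brought in more.

The Drosophila prothoracic gland can lack detectable ferritin-GFP yet apparently receive ferritin iron, perhaps owing to this arithmetic, perhaps because the tag gets in the receptor's way. Whether beetle ovaries do the same needs checking, so I'd call the missing band uninformative and test for relief of starvation. I'll rear females on chelator-treated flour, verify that their ovaries have low aconitase activity but still endocytose a tracer, and culture them without transferrin. If ferritin supplies iron, untagged loaded cages should restore that iron-dependent enzyme better than empty cages or medium alone; if denatured cages or matched free iron do as well, I'll still need to exclude leakage from the cages.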